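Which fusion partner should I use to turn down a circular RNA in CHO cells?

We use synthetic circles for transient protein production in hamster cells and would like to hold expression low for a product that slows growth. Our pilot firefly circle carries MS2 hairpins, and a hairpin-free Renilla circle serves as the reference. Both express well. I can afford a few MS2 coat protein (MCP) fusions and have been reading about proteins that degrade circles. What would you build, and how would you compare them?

Build CNOT7-MCP and DCP1A-MCP first. Each can lower protein output from a synthetic circle by more than 90%, even though the circle has no tail or cap for their usual pathways to remove.

A shortlist of circle-degrading proteins would miss both. From YTHDF2, expect something nearer a 40% reduction, although that applies to plasmid-derived circles and is only a rough comparison. Enzyme function tells you little here. CNOT7 represses even with its active site disabled, while the decapping enzyme DCP2 cannot be counted on to repress at all. Recruitment of other machinery is a plausible but unproven explanation.

Compare them as follows.

1. Prepare capped, tailed mRNAs for both fusions and for neutral Flag-MCP. Stay with synthetic circles, because plasmid reporters also let effectors act on splicing or the linear precursor.
2. Treat both circles with RNase R and inspect them by electrophoresis, since digestion only enriches circles.
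3. Plate 20,000 cells per well in 96-well format. A day later, transfect 100 ng per well at 6:1:1 effector to firefly to Renilla, using replicate wells.
4. Read at 48 hours. Remaining output equals firefly/Renilla with the effector divided by firefly/Renilla with Flag-MCP. Aim for about 0.1 or lower.
5. Verify that raw Renilla holds steady and that removing the hairpins abolishes repression. Inactive CNOT7 (D40A) tests dependence on catalysis and must never serve as your negative control.
6. Find the onset and lowest effective dose, then retest with your product circle.
7. If you need to claim degradation, run RT-qPCR across the junction. Less protein with unchanged RNA points to translational repression, though endosomal RNA can mask decay.

The evidence is thin and comes from human cell lines, so your pilot must establish that this works in CHO with your IRES and hairpin position. If both disappoint, TOB2, CNOT2, CNOT4 and ZC3HAV1 have support from plasmid reporters.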